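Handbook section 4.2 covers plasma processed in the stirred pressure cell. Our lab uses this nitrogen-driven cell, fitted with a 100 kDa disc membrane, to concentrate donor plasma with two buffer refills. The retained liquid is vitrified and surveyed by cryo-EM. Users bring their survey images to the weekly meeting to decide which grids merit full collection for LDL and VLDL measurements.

Most people first search for plentiful LDL, but this membrane, like a spin filter, retains enough protein to obscure it.

1. Approve thin vitreous ice showing VLDL, because these larger spheres remain visible through protein. Expect few vesicles.
2. Record LDL as putative, because refills do not clear the background.
3. Size LDL by NMR or pilot density isolation, because 35 nm size exclusion columns deplete LDL while clearing protein.
4. Compare equal LDL spikes in buffer and retentate, because the evidence is qualitative and your cell may differ.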